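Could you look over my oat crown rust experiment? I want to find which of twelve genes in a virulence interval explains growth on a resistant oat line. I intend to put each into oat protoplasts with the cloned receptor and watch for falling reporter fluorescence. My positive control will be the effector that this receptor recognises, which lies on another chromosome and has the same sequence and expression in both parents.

Make that positive control the background for your screen. The effector doesn't differ between the parents, so your interval may encode a suppressor, which receptor-plus-candidate wells would miss. That happens with wheat mildew on Pm4, although it is only a hypothesis for your rust.

Verify that receptor plus effector kills oat cells. Add each parent's allele of every candidate separately, both to that pair and to receptor alone, matching DNA with GUS plasmid. Pursue genes whose virulent allele, but not the avirulent one, gives less death than receptor plus effector only.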